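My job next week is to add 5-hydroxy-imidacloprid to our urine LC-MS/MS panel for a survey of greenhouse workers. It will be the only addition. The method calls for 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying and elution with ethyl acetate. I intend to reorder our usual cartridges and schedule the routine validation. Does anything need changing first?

The pairing that catches my eye is 5-hydroxy-imidacloprid with 60 mg HLB. That cartridge recovers this metabolite fully from urine with our kind of wash and eluent.

I do have reason to pause over additions to this procedure. If I were adding 4′-hydroxy-3-phenoxybenzoic acid, I would expect to lose around nine-tenths of it while most of the panel looked healthy. Bisphenol S, diphenyl phosphate and perfluorooctanoic acid also fare much better on 30 mg Bond Elut Plexa. For those, or an unfamiliar analyte, I would compare sorbents before ordering.

But my only addition suits the cartridge we already use. Plexa actually loses most of it, so switching would create a problem.

Routine validation will cover what I need. I will record recovery as 100 times the area from urine spiked before extraction divided by the area from eluate spiked before evaporation. As always, I will check suppression against a solvent standard before picking spike levels. I am reordering HLB and leaving the extraction as it is.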